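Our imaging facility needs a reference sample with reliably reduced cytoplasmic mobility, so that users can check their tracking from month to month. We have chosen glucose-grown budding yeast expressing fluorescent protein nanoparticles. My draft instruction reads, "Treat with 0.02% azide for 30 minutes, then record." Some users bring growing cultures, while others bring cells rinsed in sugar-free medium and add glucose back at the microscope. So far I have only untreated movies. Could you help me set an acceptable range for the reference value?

Specify the delivery before setting any range, or users may blame the microscope for a preparation difference. For mRNPs, azide added to a growing culture removes around two thirds of the mobility, but after a sugar-free wash it removes only around one third. Stronger cytosolic acidification with direct addition may be responsible. Your nanoparticles could respond differently, so test them.

1. Split a log-phase culture. Dose half directly. Wash half five times without sugar, then resuspend it in 2% glucose medium with 0.02% azide.
2. Include untreated, starved and washed-then-refed samples at the same medium pH.
3. After 30 minutes, record luciferase ATP, calibrated pHluorin pH and cell volume.
4. Track at a fixed frame rate fast enough for these particles. Obtain K from the ensemble mean square displacement slope over ten lags, and calculate 1 − K(treated)/K(untreated).
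5. Adopt one delivery for everyone, and derive your range from independent repeats of it. Run both side by side before any future switch.

Label the sample by its preparation, since its slowing does not demonstrate ATP-driven motion.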